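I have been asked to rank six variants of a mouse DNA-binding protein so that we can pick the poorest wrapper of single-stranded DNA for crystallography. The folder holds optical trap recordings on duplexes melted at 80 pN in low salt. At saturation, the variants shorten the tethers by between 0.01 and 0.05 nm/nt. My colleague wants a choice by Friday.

Before sorting amplitudes, I need to account for the peeled strand, which is probably still attached. Any variant that couples it to the taut one lowers the tension per strand toward 40 pN. Bare single-stranded DNA extends about 0.60 nm/nt at 80 pN and 0.55 at 40, so coupling alone offers up to 0.05. That spans our whole range, and I might merely be ranking bridging ability.

I will request tethers with the complement digested, confirm saturation, and compare variants in the same buffer at 80 pN and several lower forces. Those amplitudes will decide.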